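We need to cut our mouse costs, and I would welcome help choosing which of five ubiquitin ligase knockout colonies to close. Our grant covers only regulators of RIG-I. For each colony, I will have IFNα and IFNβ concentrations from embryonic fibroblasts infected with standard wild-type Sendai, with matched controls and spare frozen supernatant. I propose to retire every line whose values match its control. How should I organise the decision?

Your rule would discard TRAF6, which does contribute to this pathway. Fibroblasts lacking it release normal interferon with wild-type Sendai but lose part of the response with other RIG-I stimuli. It is unknown whether your ligases share that behaviour, so find out before closing anything.

Start by assaying IL-6 in the spare supernatants, since TRAF6 loss impairs it even with wild-type virus. Follow a decrease by measuring IκBα transcripts.

Then do the essential new experiment. Challenge each line and its control with wild-type Sendai and an established C-antagonist mutant, using a multiplicity of 10 and a 24-hour ELISA. Include Newcastle disease virus as an unrelated stimulus. Score IL-6 and each interferon separately, and count partial losses.

Examine IRF3 too, but pair it with a phosphorylation blot of IRF7 expressed at matched levels. Where something is impaired, restore the ligase and retest with the same stimulus.

Keep the colonies with rescuable defects, hold those that are incompletely tested, and retire those that stay normal across stimuli, readouts and sampling times.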